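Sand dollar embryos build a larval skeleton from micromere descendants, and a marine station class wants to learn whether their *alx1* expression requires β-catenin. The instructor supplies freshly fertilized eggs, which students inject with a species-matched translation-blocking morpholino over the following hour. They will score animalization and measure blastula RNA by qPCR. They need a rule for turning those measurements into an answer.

The eggs are already fertilized when injection begins. Available β-catenin equals surviving earlier protein plus new synthesis, and a morpholino removes only the second term. If the first suffices, a dependent gene looks unaffected. In *Paracentrotus lividus*, around 20 minutes of translation yields nearly normal skeletogenic transcript levels despite animalization, while blocking before fertilization abolishes them.

It follows that students must minimize the first term by injecting unfertilized eggs, then compare later-injected siblings and controls. Loss confined to the earliest block means dependence on brief production. The sand dollar's window needs its own calibration.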